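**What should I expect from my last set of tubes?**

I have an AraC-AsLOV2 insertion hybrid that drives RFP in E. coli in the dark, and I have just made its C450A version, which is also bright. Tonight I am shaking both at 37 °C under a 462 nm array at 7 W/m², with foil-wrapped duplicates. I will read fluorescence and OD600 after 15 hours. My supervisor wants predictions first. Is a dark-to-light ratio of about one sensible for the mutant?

**Best answer:** The 15 hours of continuous exposure is what stands out. Your dose is 7 W/m² × 54,000 s, or about 380 kJ/m², and roughly 350 kJ/m² can switch off a C450A hybrid even with shaking. Predict dim cultures and a ratio of around ten or more. That size is a first estimate, inferred from how these hybrids respond to heat.

A ratio of one assumes that switching requires the cysteine adduct. Given hours of light, the domain can get there without it, probably by flavin photoreduction. Rely on the mutation only for brief handling.

Tonight, add insert-free AraC and a strain without AraC, plus a wrapped set at 41 °C to show the thermal off state. Check the temperature inside a lit tube, since lamp heating can fool you. Tomorrow, calculate RFP/OD600 and divide the wrapped 37 °C value by each treated value. The mutant should fall toward the no-AraC background while plain AraC stays high.

If you need C450A as an unresponsive control, test shorter exposures first, because the threshold is unknown.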